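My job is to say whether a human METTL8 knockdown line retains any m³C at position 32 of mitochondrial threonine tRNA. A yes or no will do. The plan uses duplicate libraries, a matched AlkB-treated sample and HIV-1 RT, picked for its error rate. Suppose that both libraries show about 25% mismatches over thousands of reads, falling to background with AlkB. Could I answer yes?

Mitochondrial sequence variation is the obvious objection, but a demethylase wouldn't erase a variant.

I do notice that the enzyme was chosen on a general trait, which needn't predict what happens at a particular modified base. At m³C, ProtoScript II, despite its M-MuLV ancestry, can stop less than HIV-1 RT and miscode slightly more. So this plan may well lose signal, which would matter if I were interpreting a blank or estimating how much modification remains.

But I'm asking only about presence, and supposing a clear positive at an established site. Stops and missed mismatches can hide m³C, but they can't create a reproducible, AlkB-sensitive signal from unmodified cytidine. A more responsive enzyme would give the same answer. I'll keep HIV-1 RT and, given that result, report that some m³C remains.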